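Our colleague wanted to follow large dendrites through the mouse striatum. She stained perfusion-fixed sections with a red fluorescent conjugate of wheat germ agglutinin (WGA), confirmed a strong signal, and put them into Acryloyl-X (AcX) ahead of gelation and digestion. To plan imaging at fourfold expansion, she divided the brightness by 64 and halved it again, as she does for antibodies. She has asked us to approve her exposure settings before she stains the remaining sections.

The settings should wait, and the remaining sections need a different stain. Intensity scales as R/64 here, with R the retained fraction, and her factor of one half belongs to antibodies. WGA offers AcX few lysines, so it may keep far less.

She should permeabilize gently and apply biotinylated WGA (5–20 µg/mL), then acrylamide-modified streptavidin (10–20 µg/mL), each overnight with thorough washes and no free biotin. Only then should she use AcX, gel and digest. The streptavidin becomes part of the network and preserves the pattern independently of the lectin. Once the protease is washed out, she can add biotin-coupled fluorophore (about 1 µM) overnight, wash and expand. All these amounts may need tuning.

Her existing sections make a useful check, as not every laboratory sees the same loss. She can obtain R by dividing integrated, background-subtracted signal after expansion by its earlier value for the same anatomical volume and settings. Exposures should come from an expanded streptavidin pilot, examined through its depth alongside a control lacking WGA.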